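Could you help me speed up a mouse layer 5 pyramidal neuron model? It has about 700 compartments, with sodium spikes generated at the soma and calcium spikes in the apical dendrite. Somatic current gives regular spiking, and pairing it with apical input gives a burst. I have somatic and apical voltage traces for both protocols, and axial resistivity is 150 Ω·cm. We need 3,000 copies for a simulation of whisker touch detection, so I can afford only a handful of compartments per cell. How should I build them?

Plan around keeping the two spike generators the right electrical distance apart. Merging branches while conserving axial resistance shortens the tree, and correcting membrane area does not restore that distance. A shortened pyramidal model can lose its calcium spikes and bursts, even with extra calcium conductance. Purkinje models can lose tonic firing instead.

1. Leave the soma unchanged and merge the dendrites into three cylinders in series. From each group's branch radii rᵢ and lengths lᵢ, calculate radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ.
2. Insert one long, thin cylinder between the soma and the chain, with the dendrites' active and passive properties. Try 400 µm long and 3 µm in diameter. Use smooth-dendrite capacitance for this coupler and its dendritic neighbor, and spiny-dendrite capacitance for the outer two.
3. Calculate C as original dendritic area divided by reduced dendritic area, including the coupler. Multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by C.
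4. Spend most of your effort tuning the coupler at your 150 Ω·cm, recalculating C whenever its dimensions change. Require both regular spiking and evoked bursts. If bursts vanish, search longer and shorter lengths, because either extreme can abolish them.
5. If you model extracellular potassium accumulation, retune it separately against the full model's timing. Start by dividing its rate coefficient by C, since multiplying would make accumulation too fast.
6. Overlay somatic and dendritic voltages from both models for each protocol, checking that calcium spikes accompany the same events. Then give both the same perturbation, such as partial calcium channel block.

Those starting dimensions come from a single hand-tuned Purkinje model, and support for the method is qualitative, so your own length sweep must decide. The coupler is not anatomical, so also compare responses to synaptic input before assembling the whisker circuit.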